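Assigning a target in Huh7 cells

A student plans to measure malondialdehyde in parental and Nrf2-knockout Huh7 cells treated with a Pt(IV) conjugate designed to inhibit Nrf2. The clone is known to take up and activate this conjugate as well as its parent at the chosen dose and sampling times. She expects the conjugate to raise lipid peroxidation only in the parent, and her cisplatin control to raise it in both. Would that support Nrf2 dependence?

A missing response speaks about a target only when active drug reaches both cell lines equally. Deleting an antioxidant regulator can undermine that condition, probably by slowing Pt(IV) reduction, so uptake and release normally need measuring whatever the glutathione level. Here both are already known to match under the assay conditions, and the ordinary comparison is valid.

Because knockout responses to cisplatin vary between laboratories, the student should confirm that control in her own run and report untreated baselines. Given the expected pattern, she should conclude that it supports an Nrf2-dependent response.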